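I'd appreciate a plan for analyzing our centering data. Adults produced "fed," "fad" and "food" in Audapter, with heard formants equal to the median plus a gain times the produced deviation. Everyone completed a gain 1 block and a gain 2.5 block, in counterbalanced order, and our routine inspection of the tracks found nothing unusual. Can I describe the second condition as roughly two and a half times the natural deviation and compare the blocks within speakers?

You can do both. A gain setting is misleading mainly when it approaches zero. The requested deviation then becomes so small that errors from tracking and refiltering the voice can dominate it, and the gain has to be selected from measurements of the output. Your altered block uses 2.5, which makes the requested deviation large relative to those errors. Magnification can be expected to land close to its setting, and neither block attempts a reduction.

Go ahead with the standard analysis.

1. Extract produced F1 and F2 over 5–30% and 40–60% of each vowel.
2. Express them in cents relative to the baseline median for that speaker, vowel and window, and calculate the Euclidean distance from that median.
3. Subtract the middle distance from the early distance, so that positive values indicate centering.
4. Average by speaker and block, and estimate the paired difference with its confidence interval. Check whether block order or starting distance affects it.

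State the gain and the feedback formula in your methods, and interpret the contrast as the effect of magnified feedback deviations.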